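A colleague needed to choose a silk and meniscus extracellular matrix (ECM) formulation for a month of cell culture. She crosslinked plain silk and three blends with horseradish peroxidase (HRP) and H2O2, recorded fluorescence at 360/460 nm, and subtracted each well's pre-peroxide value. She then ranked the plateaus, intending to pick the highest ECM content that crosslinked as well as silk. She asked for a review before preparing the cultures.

These curves combine new di-tyrosine fluorescence with an ECM background that the reaction itself can reduce. Expect that background to sink for about ten minutes, and further with more peroxide. Her subtraction treats it as constant, which could penalize the blends. A peroxide-free blank would not help.

Before choosing, she should repeat the plate with ECM-only wells at all three concentrations, matching the HRP and peroxide doses and reading at least every five minutes. Each averaged ECM trace gives a time of minimum, tmin. The subsequent gain is E(t) = F(t) − F(tmin), and the loss is D = F(0) − F(tmin).

She can process silk and blends as before, but should display each blend against silk plus E(t), allowing that the two may differ. She should then rank the plateaus with and without the matching D added. Formulations that swap places remain unresolved, because D only roughly indicates the loss inside a blend.

The dip is thinly documented, so her own batch must supply its timing and depth. She should also confirm gelation separately, since ECM can brighten without setting.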